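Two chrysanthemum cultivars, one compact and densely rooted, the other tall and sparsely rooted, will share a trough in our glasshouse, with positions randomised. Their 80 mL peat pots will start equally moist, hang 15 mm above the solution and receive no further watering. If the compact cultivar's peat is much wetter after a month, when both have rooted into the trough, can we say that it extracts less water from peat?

Uneven sun or draughts would be the usual objection, but randomising deals with that. My concern is that you are reading consumption from a store that could be refilled. Wherever wet strands lie against each other with their ends in liquid, the crevices between them can carry it upwards.

A densely rooted cultivar has more chances to form such a wick. It could extract just as much water, leave wetter peat and be wrongly called thrifty.

So the conclusion wouldn't follow. Three chrysanthemum roots stuck together across your gap can be enough to keep peat above 70% water by volume, even in a pot that had previously dried. Before moving any pot, since that can create bundles, note whether its roots miss the solution, enter separately or form a continuous wet bundle. Measure water by oven drying, and report each class's frequency and moisture for each cultivar. Also separate a few bundles, and see whether those pots dry relative to undisturbed ones.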